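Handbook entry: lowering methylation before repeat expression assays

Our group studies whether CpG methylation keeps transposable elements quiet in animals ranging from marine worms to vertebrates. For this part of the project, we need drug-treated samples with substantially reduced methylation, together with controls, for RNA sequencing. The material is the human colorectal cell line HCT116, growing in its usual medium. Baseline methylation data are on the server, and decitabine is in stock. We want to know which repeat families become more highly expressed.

Most people would reach for decitabine at an established dose, and here that is the right choice. A screen of several compounds becomes necessary when cytidine analogs are carried over to invertebrate embryos, where they may halt development while barely changing methylation. HCT116 is a dividing mammalian line in which decitabine is well characterized, so follow the ordinary procedure.

1. Seed at least three independent cultures sparsely, and split each into treated and control wells. The drug must be incorporated during DNA replication, so the cells need room to keep dividing.

2. Add decitabine at about 0.5 µM, and give controls the same amount of solvent. Matching the solvent keeps its effects out of the comparison.

3. Replace the medium and drug every 24 hours for 72 hours, using a freshly thawed aliquot. Decitabine breaks down in warm aqueous solution, and methylation is lost over successive divisions.

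4. Record cell number and viability at harvest. Slower growth is expected, but extensive death calls for a lower dose because dying cells distort expression profiles.

5. Extract DNA and RNA from the same harvest, and treat the RNA with DNase. This ties each profile to its own methylation value and prevents genomic repeats from being counted as transcripts.

6. Confirm the global loss by shallow methylation sequencing with conversion controls, dividing methylated CpG calls by total CpG calls. Expect a substantial fall. If there is little change, check the stock and the growth rate first.

7. Sequence the RNA and count intergenic repeats separately from those inside genes, which may simply follow host transcription. Check that responding copies were methylated in controls, because responses at unmethylated loci suggest indirect effects.

8. Support any causal claim with independent evidence, such as genetic depletion of DNMT1. Decitabine also damages DNA, which can change expression by itself.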